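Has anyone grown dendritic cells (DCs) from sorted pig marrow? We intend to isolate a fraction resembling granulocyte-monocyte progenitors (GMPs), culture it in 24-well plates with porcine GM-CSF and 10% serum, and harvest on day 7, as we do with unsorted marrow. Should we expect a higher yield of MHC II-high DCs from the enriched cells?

Best answer: You are changing the input while keeping the old input's calendar. If the new material runs late, a fixed collection date makes it seem barren. Methane-producing cultures do this for unknown reasons, consuming fully carbon-13-labelled hexadecane weeks later than the ordinary compound, so the usual harvest can come too soon. Your sort may remove the cells responsible for the first week's DCs. I suspect that the yield will be low, and that it will undersell the fraction.

My grounds come from mice. In GM-CSF, their monocyte-dendritic cell progenitors give peak DC numbers by about day 7, while GMPs give a mostly CD32b-positive crop that peaks after week two. Pigs may differ in both timing and markers. Set up a three-week culture, feed with half-volume changes every three to four days, and count DCs per well on days 7, 14, 17 and 21. Use that curve to fix your harvest day.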